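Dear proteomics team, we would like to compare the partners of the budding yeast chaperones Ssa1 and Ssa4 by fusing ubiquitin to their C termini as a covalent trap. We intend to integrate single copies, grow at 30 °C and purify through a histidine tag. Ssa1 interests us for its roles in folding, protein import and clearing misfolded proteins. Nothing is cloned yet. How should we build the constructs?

Your trap will be made from one of the cell's own sorting labels. Cells can act on such a label whatever the experimenter meant by it, and proteins already involved in waste handling may be especially exposed.

Ssa1's clearance role puts it in that category. If its fused ubiquitin were extended through lysine 48, captured partners could be degraded along with it, and shared clients would appear to belong to Ssa4 alone. We can only suspect this in yeast. Among human chaperones, however, wild-type ubiquitin can abolish nearly all HSC70 hits without noticeably affecting its paralog HSP70, probably by this route.

Please use K48R ubiquitin in both baits, since success with one paralog cannot vouch for the other, and mixing variants would confound the comparison. For each, make an otherwise identical control missing the two terminal glycines (ΔGG), and add a strain expressing the tagged ubiquitin alone. Send us a blot first, which should show conjugate ladders for the active baits and none for ΔGG. Then prepare about twelve active and twelve ΔGG samples per bait under denaturing conditions.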